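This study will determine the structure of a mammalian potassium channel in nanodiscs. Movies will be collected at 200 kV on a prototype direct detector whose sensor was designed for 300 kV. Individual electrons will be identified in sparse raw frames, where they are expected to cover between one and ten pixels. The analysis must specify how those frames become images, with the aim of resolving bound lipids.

The counting rule will be settled before final refinement. On a Falcon III at 120–200 kV, centroid placement sacrifices resolution for events of five or more pixels, and distributing their counts evenly improves maps. That is grounds for checking the prototype, whose cutoff may differ.

One dataset will be gain-corrected, thresholded and segmented into connected events. It will be rendered both with sub-pixel centroids and with a weight of 1/N on each pixel of every N-pixel event. Both versions will use identical particles and alignments, so that differences reflect counting alone.

Half-map Fourier shell correlation curves will be compared by event size at equal event counts. The cutoff will be the size at which the centroid curves fall sharply. A full map will then combine centroids below the cutoff with evenly distributed counts for all other events. Any gain is expected to be modest, about 0.1 Å or less.

Once that map is confirmed to improve on centroids alone, all movies will be recounted with the mixed rule and reprocessed from motion correction.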